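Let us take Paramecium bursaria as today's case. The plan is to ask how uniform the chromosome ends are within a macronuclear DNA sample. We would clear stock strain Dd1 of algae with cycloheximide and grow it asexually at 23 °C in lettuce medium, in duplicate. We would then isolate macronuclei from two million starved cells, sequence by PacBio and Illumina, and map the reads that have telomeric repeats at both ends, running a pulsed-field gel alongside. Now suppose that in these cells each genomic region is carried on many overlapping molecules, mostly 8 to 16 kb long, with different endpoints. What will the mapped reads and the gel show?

Let's start with whether we have enough material. At a rough guess of tens of picograms per macronucleus, two million cells hold tens of micrograms of DNA. Even after losing most of it during isolation, we should have the few micrograms needed for sequencing and a gel. One microgram of 12 kb molecules is nearly a hundred billion molecules, so diversity won't run out.

Next we set molecule length against read length. PacBio comfortably spans 8 to 16 kb, so one read can cover a whole molecule. Shearing or a high size cutoff would discard some of what we want, so we should leave the DNA unsheared and retain short inserts. Mild loading bias could shift the length distribution, but it couldn't make varied ends look uniform. With a genome of roughly 30 Mb, a few gigabases gives about 100-fold coverage. Even if only a fifth of that has both telomeres, we still see about 20 complete molecules across a typical position.

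Could breakage imitate variable ends? It could contribute to a gel smear, but a break made during extraction doesn't acquire telomeric repeats. Requiring repeats at both ends therefore removes broken molecules, which costs us yield without inventing endpoints.

So we expect the mapped reads to form a staggered, overlapping tiling, mostly 8 to 16 kb long, with telomere addition sites at many different positions. A site where one molecule ends will lie inside others, and the telomeric tails will be soft-clipped where they meet internal reference sequence. Preferred sites may give some clusters, but we won't see each region as a single stack with two shared boundaries. Illumina coverage should run continuously across these sites, with scattered telomere junction reads. The gel, with switching times that resolve this range, should show a smear concentrated around 8 to 16 kb, and both cultures should give the same general picture.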